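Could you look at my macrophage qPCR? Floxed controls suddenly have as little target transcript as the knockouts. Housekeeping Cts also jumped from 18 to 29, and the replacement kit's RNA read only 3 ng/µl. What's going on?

Your RNA prep has most likely failed with the replacement kit. An 11-cycle housekeeping shift means roughly 2,000-fold less amplifiable template, so the target is probably at background in both genotypes. This run says nothing about your knockout.

First check that ethanol was added to the wash concentrates and that you followed this kit's binding step, since either mistake washes the RNA away. Next, consider poor lysis or cell loss. Lyse macrophages directly in the well, using about 350 µl of buffer for 0.5 to 1 million cells, with reducing agent if specified. Ethanol or guanidine carryover could also inhibit reverse transcription, so dry-spin for two minutes before eluting in 30 µl.

To locate the fault, run old good cDNA alongside fresh cDNA from both old and new RNA. If only the new RNA fails, it's the extraction. If both fresh cDNAs fail, replace the reverse transcription reagents, and if everything fails, replace the qPCR mix. Include a tenfold dilution of the new RNA, which should come up about 3.3 cycles later. A much smaller shift suggests inhibition.

Test the corrected protocol on spare cells, falling back on the old kit or TRIzol with glycogen. Quantify by Qubit, since NanoDrop is unreliable at 3 ng/µl, and compare genotypes once housekeeping Cts are back near 18.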